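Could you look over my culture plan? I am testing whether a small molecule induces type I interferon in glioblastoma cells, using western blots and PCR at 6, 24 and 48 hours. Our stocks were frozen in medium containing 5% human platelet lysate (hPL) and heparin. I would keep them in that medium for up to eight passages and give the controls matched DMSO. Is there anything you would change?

Move the cells to fetal bovine serum (FBS) and check their baseline against hPL. The lysate can itself raise phospho-IRF3, phospho-STAT1, IFN-β and MxA, leaving your DMSO wells already stimulated. Signalling persists at 2.5%, and growth in hPL may falter well before passage eight.

1. Thaw as usual, then split into hPL and 10% FBS without heparin. Try two or three passages of adaptation.
2. Compare unstimulated hPL, FBS, and FBS-plus-heparin cultures at equal density at your three timepoints, using three independent cultures.
3. Blot phospho-STAT1, total STAT1 and a loading control. Express IFN-β and MxA as 2^(−ΔΔCt) against the FBS vehicle, so any baseline shift remains visible.
4. Require a low, stable FBS baseline, a clear response to added interferon, and IFN-β induction by transfected poly(I:C). Extend adaptation if the baseline stays high.
5. Bank the cells and run all treatments and vehicles in one FBS lot.

The evidence is limited and does not separate lysate from heparin. You can keep hPL if both media give equally low baselines and similar responses.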